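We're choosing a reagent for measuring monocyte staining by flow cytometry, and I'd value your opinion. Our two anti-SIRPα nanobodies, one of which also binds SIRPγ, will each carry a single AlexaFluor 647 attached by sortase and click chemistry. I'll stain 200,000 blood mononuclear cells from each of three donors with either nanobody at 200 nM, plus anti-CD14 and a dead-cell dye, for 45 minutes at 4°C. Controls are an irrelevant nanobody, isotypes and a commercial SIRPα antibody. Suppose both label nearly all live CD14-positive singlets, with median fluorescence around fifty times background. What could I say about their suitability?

I would first consider what the label adds. Cyanine dyes such as AlexaFluor 647 and hydrophobic click linkers can stick to monocytes, but one dye per nanobody is very unlikely to produce fifty times background. Your irrelevant nanobody will expose this if it carries the same label and linker. Sortase attachment keeps the dye away from the binding site, and the nanobodies have no Fc to engage Fc receptors.

The handling also looks benign. Staining at 4°C limits pinocytosis and internalisation, the viability and singlet gates remove sticky dead cells and clumps, and anti-CD14 binds a separate protein.

That leaves binding to related receptors. SIRPγ is mainly on T cells, so it should contribute very little within your CD14 gate. Monocytes do carry the closely related SIRPβ1, which could supply part of the signal if either nanobody recognises it. That matters for claiming strictly SIRPα-specific measurement, but does not undermine monocyte staining.

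You could say that both are suitable for bright, near-complete staining of CD14-positive monocytes under these conditions, with neither clearly better. Similar brightness at 200 nM does not imply equal affinity, so titrate before routine use. I would choose the one without SIRPγ binding if you also want clean separation from T cells.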